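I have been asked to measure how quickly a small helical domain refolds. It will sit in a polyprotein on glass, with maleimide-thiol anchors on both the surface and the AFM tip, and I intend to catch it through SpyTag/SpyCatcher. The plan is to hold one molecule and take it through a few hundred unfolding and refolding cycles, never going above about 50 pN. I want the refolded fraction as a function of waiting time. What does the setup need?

A hasty review of this plan would reject the covalent pickup, and could cost me the long-lived tether that the measurement depends on.

The objection comes from high-force work. For polyproteins on maleimide-thiol anchors, bench experience is that SpyTag/SpyCatcher pickup gives a lower maximum detachment force than the reversible Fgβ/SdrG handle, which exceeds 2 nN. That comparison involves different polyproteins and tip proteins too, but if I needed nanonewtons I would choose the reversible handle.

My cycles stop at about 50 pN. The tether never approaches its maximum force, so raising that maximum would do nothing for my refolding curve. What I need is to keep hold of one molecule, and a covalent link suits that well.

My procedure will be as follows.

1. I will couple the polyprotein to the glass and SpyCatcher to the tip, keeping the surface sparse so that double pickups are rare.
2. I will calibrate the cantilever and touch the surface until a tether forms.
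3. I will extend gently and accept the tether only if the number and size of its steps match a single copy of the construct.
4. I will relax to near zero force, wait for a set time, and pull again, turning back by 50 pN. Any domain that gives its unfolding step again has refolded during the wait.
5. I will shuffle the waiting times and recheck the force baseline regularly, so that drift cannot pass for kinetics.
6. For each waiting time, I will divide the number of refolded domains by the number unfolded beforehand. If the curve follows a single exponential, I will fit it to 1 − exp(−kt), where t is the wait and k is the refolding rate.

The attachment chemistry needs no changes. I am going ahead with SpyTag/SpyCatcher.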